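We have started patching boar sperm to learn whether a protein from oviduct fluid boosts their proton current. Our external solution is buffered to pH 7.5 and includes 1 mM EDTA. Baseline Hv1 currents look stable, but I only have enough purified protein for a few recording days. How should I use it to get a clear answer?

Spend the first aliquot finding out whether your bath conceals the response. External chelator can itself favor Hv1 opening. In HEK293T cells, expect a shift of about −40 mV, which leaves albumin no further effect. In human sperm the shift is nearer −10 mV and albumin still works. Neither tells you how boar sperm will behave with your protein.

Prepare a bath without chelator or added divalent ions. Record in that bath alone, with protein, with 1 mM EDTA, and with both, keeping pH identical. Calculate conductance as current divided by the distance from the reversal potential, and fit Boltzmann curves to obtain the midpoints. Compare the protein's shift without EDTA against its additional shift on top of EDTA. The difference shows how much is masked.

Run the remaining experiments without chelator. If EDTA erases the effect, do not conclude that the protein merely scavenges zinc, since saturated gating looks the same. A claim of direct action will need follow-up in transfected cells, using a channel mutant with weak zinc binding and an independent association assay.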